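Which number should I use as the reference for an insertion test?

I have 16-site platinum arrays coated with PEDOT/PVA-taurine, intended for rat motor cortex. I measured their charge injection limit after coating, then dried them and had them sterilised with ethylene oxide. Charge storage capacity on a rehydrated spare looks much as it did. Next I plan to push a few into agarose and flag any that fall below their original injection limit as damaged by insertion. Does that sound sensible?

Measure a new reference before anything touches the gel. Drying and ethylene oxide treatment are likely to have lowered the injection limit already, even with storage capacity holding steady. Your plan would blame that loss on insertion, and the original figure could also lead you to overdrive the sites.

Fully rehydrate the aerated test arrays in buffered saline and repeat your original charge-balanced biphasic pulse test at the same phase width. Turn up the current until the voltage ending the cathodic phase, minus the immediate access voltage, is −0.6 V versus Ag/AgCl. Then use limit = current × phase width ÷ geometric area. Each array's site average is its pre-implant baseline.

Dividing that by its earlier average shows how much survived processing. Data on this are sparse, so don't borrow anyone's percentage. Arrays that are only dried and rehydrated would help identify the responsible step.

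Now insert into 0.6% agarose at 2–6 mm/s, measuring inside and after removal. I would expect little additional change. Look for peeling regardless, and verify polarisation again once implanted.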